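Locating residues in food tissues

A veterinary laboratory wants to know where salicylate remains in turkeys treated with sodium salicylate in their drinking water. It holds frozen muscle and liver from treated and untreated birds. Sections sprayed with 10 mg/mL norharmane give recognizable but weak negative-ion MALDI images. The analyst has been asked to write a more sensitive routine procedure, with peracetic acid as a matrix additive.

Each pixel in such an image records ions released when a laser strikes matrix crystals that have grown on the tissue and taken up analyte. Anything that alters their growth can alter the signal. Peracetic acid at around 5 mM favors tiny, uniform norharmane crystals and stronger salicylate peaks. A fifth of that amount has little effect, whereas twice that amount gives a rougher deposit and less signal than omitting it. Fourfold or tenfold steps may therefore make a useful additive appear worthless.

To set the recipe, place equal drops of 1 mM salicylate on untreated muscle and liver, three per condition, and let them dry. Coat with matrix containing 2, 3.5, 5 or 7 mM additive, alongside a plain control. Express mean intensity at m/z 137.02 as a multiple of the control, then view the crystals on each tissue by polarized light or electron microscopy. Adopt a level that combines reproducible enhancement with an even, fine layer, and favor the lower of equal candidates.

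Support for the 5 mM figure is slender, so this comparison must establish whether it holds for poultry.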